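Can a sample be spun too well? I've been reading about sphingosine 1-phosphate, a lipid measured in plasma. Moderate centrifugation removes the platelets that contaminate the reading, but harder, longer runs lift it slightly again, perhaps through leakage from packed red cells. Evidently a helpful step can overshoot.

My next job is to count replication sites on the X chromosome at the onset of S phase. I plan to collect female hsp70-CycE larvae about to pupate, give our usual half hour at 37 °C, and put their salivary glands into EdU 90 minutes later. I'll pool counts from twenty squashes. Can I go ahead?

I've taken a severe setting on trust without comparing a gentler one. Severity can add an error larger than any gain. Heat is my centrifugal force, and unevenness among nuclei is my contaminant. I'd probably get few usable nuclei, and pooling whatever labeled could blur the onset with later stages.

The blood example can't tell me the temperature, but for these glands it's known that 37 °C slows and staggers entry, probably through patchy recovery from a transcriptional shutdown. So I'll change to 35 °C for 30 minutes. I'll keep the late larvae, whose own S phases have mostly finished, and dissect after 70, 80 and 90 minutes at room temperature. I'll pool only nuclei with the earliest pattern.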